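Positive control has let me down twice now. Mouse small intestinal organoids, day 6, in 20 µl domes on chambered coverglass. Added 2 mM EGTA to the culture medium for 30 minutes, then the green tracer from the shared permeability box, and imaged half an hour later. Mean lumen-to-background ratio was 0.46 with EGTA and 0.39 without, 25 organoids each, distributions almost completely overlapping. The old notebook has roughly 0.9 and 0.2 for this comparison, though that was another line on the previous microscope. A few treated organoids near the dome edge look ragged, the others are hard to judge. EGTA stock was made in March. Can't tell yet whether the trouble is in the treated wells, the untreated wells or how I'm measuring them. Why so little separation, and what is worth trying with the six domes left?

My best bet is weak chelation, possibly with a raised baseline too. Medium containing roughly 1 mM calcium uses up half your EGTA, and ragged organoids only at the edge suggest limited penetration. EGTA keeps well, but check that it is dissolved and near pH 7.5 to 8.

The 0.39 could reflect the tracer, so read the vial: free fluorescein enters intact organoids more readily than 4 kDa FITC-dextran. Alternatively, out-of-focus gel or autofluorescent debris could inflate it. First remeasure existing images with small central ROIs, comparing edge and central organoids.

Use fresh 4 kDa FITC-dextran at about 1 mg/ml on five domes, in separate wells. Leave two untreated, give one your current treatment, and wash two in calcium- and magnesium-free HBSS before 5 mM EGTA in that buffer for 30 to 45 minutes at 37°C. Keep EGTA present with the tracer. The sixth gets the old tracer alone. Image equatorially at 1 Airy unit before dye and after 30 and 60 minutes, subtracting pre-dye values.

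Filling only with the stronger treatment implicates chelation, while a high baseline only with the old tracer implicates that vial. Finish by adding 0.5% Triton to the untreated domes. Ratios should approach 1, and if they don't, suspect measurement or tracer access. If measurement checks out but untreated lumens fill steadily, use day 3 to 4 cultures next.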